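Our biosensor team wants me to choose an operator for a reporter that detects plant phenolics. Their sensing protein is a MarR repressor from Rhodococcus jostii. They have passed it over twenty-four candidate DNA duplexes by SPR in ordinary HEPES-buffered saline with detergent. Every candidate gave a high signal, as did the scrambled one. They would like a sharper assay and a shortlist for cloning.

Most people would start by using less protein, then add salt or competitor DNA. Those changes might shrink the signals, but they could also erase weak operator binding while leaving the cause untouched. I should first ask whether the protein has oxidized. A single cysteine in each chain can be enough to connect dimers, and a mass detector may then show strong binding regardless of sequence.

Assuming the sequence has one, I'll reduce the stock and repeat the panel under identical conditions, except for freshly made 1 mM DTT in the instrument buffer and all dilutions. If the scramble falls away and a handful of candidates persist, those become my shortlist, and DTT goes into future screens from the outset.

To compare them, I'll divide each late, reference-subtracted response by the one-dimer maximum, which is captured DNA response × (dimer mass/duplex mass) × 0.78. Ratios far above one suggest multimers or extra sites.

Multimers on the chip are only an inference from sparse evidence, so I'll use mass photometry to look for large species that disappear on reduction. If DTT changes nothing, salt and aggregation checks come next.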